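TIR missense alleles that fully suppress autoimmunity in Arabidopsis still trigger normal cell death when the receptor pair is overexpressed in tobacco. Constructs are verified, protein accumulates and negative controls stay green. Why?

Most likely the alleles are partial loss of function, and the overexpressed pair hides the defect. At native levels, a modest drop in activity can end autoimmunity, whereas excess protein or the intact complex may help weakened TIR domains signal, though the mechanism is unsettled.

1. Test the TIR fragment alone, provided the wild-type fragment kills (residues 1 to 250 for RPS4). Compare mutants with wild type and GFP on the same leaf, blot before collapse and score at about three days. Reproducibly reduced death with normal accumulation indicates a signaling defect even when the pair still kills. Include a neutral variant if available, since the fragment may also flag tolerated changes.

2. Test dosage. Titrate the full-length mutant and wild-type constructs through OD600 0.3, 0.1, 0.03 and 0.01 without P19, holding the partner and total OD constant. Follow onset or ion leakage and compare protein levels before collapse. Native promoters are better still, because dilution does little to limit expression within each transformed cell. A defect that appears only at low expression points to masking by overexpression.

3. The hosts may read the signal differently. Arabidopsis autoimmunity often depends heavily on EDS1, PAD4 and ADR1, whereas TIR-triggered death in Nicotiana runs through EDS1, SAG101 and NRG1. If neither test shows a difference, compare the alleles in Arabidopsis protoplasts or seedlings.

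4. The alleles may reduce abundance only in Arabidopsis, through instability or a splicing defect that a cDNA construct bypasses. Check transcript and, if possible, protein in the suppressor lines.

The decisive fallback is to put native-promoter genomic constructs into the autoimmune background lacking that receptor. Wild type should restore dwarfing and the mutants should not, which also excludes background mutations as the cause of suppression.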